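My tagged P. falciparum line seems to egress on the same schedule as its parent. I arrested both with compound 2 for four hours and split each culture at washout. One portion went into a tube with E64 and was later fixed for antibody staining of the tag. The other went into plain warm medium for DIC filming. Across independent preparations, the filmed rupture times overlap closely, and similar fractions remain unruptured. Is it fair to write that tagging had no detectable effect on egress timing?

That is a fair reading. Similar timings can mislead when the timed cells have been in E64. Besides blocking the final rupture, it can slow the preceding membrane events about twofold and spread them out, so that lines with different schedules may look alike. Laboratories disagree about this, and the evidence for hidden differences is thin. Anyone relying on such timings should check the gap between their lines with and without the inhibitor.

In your experiment, E64 went only into the staining tube. The cells that supplied your times never met it, so it cannot have narrowed a difference between them.

Go ahead with the ordinary comparison. Count from washout, and keep any cells already ruptured in the opening frame as having ruptured at or before that time. For each preparation, subtract the parent's median from the tagged line's median. Report the average difference with its confidence interval, so readers can see how large a shift remains possible, and give the unruptured fractions alongside it.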